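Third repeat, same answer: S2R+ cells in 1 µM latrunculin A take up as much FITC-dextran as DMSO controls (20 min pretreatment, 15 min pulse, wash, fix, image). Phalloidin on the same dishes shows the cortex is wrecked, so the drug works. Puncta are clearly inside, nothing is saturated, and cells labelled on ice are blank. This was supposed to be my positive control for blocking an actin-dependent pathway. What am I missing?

My best bet is that your pulse is too long. S2R+ cells return much of their internalized fluid within minutes, so by 15 minutes you are measuring uptake minus efflux. Latrunculin slows both, so reduced entry can leave the total unchanged even with a fully active drug.

Compare 1, 3, 5 and 15 minute pulses at 1 to 2 mg/mL, timing dishes individually and keeping total drug exposure at 35 minutes including the pulse. Stop with ice-cold washes and fix immediately. If the gap appears early and then closes, use the 1 minute pulse as your control. To confirm slower efflux, load untreated cells for about 2 hours, wash, chase with or without drug, and compare the fraction remaining, sampling densely over the first 5 minutes. Lysine-fixable Alexa or rhodamine dextran will help with the dim early signal. If you keep FITC, add 30 mM ammonium chloride after fixation, because acid quenching mimics dextran loss.

Next, check the measurement, which you can do on your existing images. Treated cells retract, concentrating their puncta, so mean intensity or a single plane can hide a decrease. Use background-subtracted total intensity per cell, summed through the stack.

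If even the 1 minute totals match, a less actin-sensitive route may be carrying the dextran, especially if it is 10 kDa or smaller. Try 70 kDa, which favours macropinosomes, and 2.5 to 5 µM latrunculin, since residual actin may support uptake.

As a fallback, use about four days of RNAi against Arf1 (Arf79F) or its exchange factor garz, both needed for the CLIC/GEEC route that carries much of the fluid in these cells.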